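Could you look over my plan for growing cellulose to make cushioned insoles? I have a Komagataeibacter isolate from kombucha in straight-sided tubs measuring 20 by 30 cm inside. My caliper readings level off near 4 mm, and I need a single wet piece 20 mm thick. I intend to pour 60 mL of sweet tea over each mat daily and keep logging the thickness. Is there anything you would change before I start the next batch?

Anchor the mat first. Your 60 mL is only 1 mm deep, yet it can submerge a floating mat, leaving you with successive unbonded sheets.

Fix woven stainless mesh with roughly 1 mm openings rigidly and level at the starting liquid surface. Let the first mat grow into it, then begin feeding, leaving the mesh in place. Openings near 0.2 mm give no attachment, while 2 mm wastes more cellulose at peeling.

These sizes are unconfirmed for your isolate and tea, so try neighbouring ones, checking grip, bonding and harvest loss.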